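A circle of DNA stays on a bead through one cold salt wash after another, and the biochemist counts it as loaded into the cohesin protein ring. But an unfinished intermediate also holds DNA through those washes. It takes a long, warm salt incubation to tell them apart. Whenever partial and complete success give one signal, we overestimate completion.

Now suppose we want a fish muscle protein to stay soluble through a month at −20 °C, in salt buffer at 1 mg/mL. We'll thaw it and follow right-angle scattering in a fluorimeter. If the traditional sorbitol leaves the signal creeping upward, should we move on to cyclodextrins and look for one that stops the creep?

Stopping the creep is our cold wash. Fully protected protein would pass, but so might protein already trapped in clumps that no longer grow. We could abandon a useful additive for a useless one.

Flatness, then, cannot establish rescue. For one enzyme, hydroxypropyl-β-cyclodextrin stills the signal at 1 mM but prevents precipitation only at 75 mM. Other proteins do benefit below 1 mM, so ours needs its own stricter test. Keep sorbitol in the running, take each additive from submillimolar to tens or hundreds of millimolar, and ultracentrifuge after thawing. Pick the condition that leaves as much protein in solution as the never-frozen control.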